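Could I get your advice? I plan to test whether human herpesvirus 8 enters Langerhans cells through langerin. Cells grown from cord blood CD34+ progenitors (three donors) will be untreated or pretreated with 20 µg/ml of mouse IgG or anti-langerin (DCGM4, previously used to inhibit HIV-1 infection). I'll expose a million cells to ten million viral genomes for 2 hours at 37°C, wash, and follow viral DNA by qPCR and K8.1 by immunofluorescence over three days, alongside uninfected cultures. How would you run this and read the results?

The first question is whether DCGM4 could bind langerin yet leave this virus free to use it. Inhibition of HIV-1 is no guarantee, but both viruses would be expected to engage the same carbohydrate-recognition domain through envelope glycans, and 20 µg/ml (roughly 130 nM) should be saturating. Failed blockade is therefore unlikely, and would need investigating mainly after a negative result.

Residual inoculum might also differ between groups, because langerin can capture virions without infection following. That background would not cancel against the IgG control, and virions carry both DNA and K8.1. However, carried-over material cannot increase, so the time course separates it from replication.

A sensible run uses isotype-matched IgG, pretreats for 30 to 60 minutes and keeps antibody present during exposure. Cells and supernatants should be sampled immediately after washing and then daily, with uninfected cultures setting the staining threshold. If langerin mediates entry, total viral DNA and K8.1-positive cells should rise similarly in untreated and IgG cultures, and much less with DCGM4. Partial inhibition would support a contribution from langerin, with incomplete blockade or another route explaining the remainder. No inhibition would argue against a requirement, once blockade of a known langerin ligand was confirmed.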